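When you electroporate bifidobacteria, passing plasmid through another strain to protect it from restriction can cost you transformants, even within one species. In Bifidobacterium longum DSM 20219, plasmid from a restriction-deficient derivative of B. longum NCIMB 8809 transforms worse than unmethylated E. coli plasmid. Incompatible methylation is a likely explanation, although poorer plasmid quality could also account for it. How common this penalty is remains unknown, so do not count on partial protection from a relative.

The recipient's restriction enzymes are a major barrier in NCIMB 8809 and B. adolescentis DSM 20083. In both wild types, plasmid from the strain's own restriction-deficient derivative beats unmethylated DNA by about 100- to 1,000-fold or more. If you have such a matched donor, prepare your plasmid there. To build one, put early stop codons in the restriction endonuclease genes, preserving the methyltransferase and specificity genes.

Without a matched donor, one starting point is unmethylated plasmid from dam⁻ dcm⁻ E. coli such as JM110. Its advantage over ordinary E. coli is not established, and ordinary strains remain fine for building and sequencing the construct. Unmethylated base-editing plasmids transform B. infantis DSM 20088 well but give few or no colonies in wild-type NCIMB 8809.

One way to electroporate is to grow cells anaerobically at 37°C in MRS with cysteine and 0.2 M sucrose, adding 0.2 M NaCl for NCIMB 8809, to an OD600 of 0.3–0.4. Chill, wash twice in cold 10% glycerol and concentrate 75-fold. Mix 100 µL with 0.5–1.5 µg of unmethylated or 250 ng of matched plasmid, hold on ice for 15 minutes, and pulse for 5 ms in a 1 mm cuvette. The nominal setting, 1.5 kV/cm, is unusually low and may mean 1.5 kV, so tune it. Recover anaerobically in 0.9 mL of broth for 2.5 hours at 37°C, then select, using 10 µg/mL chloramphenicol if appropriate.

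Before adopting an unmatched donor, electroporate one batch of your recipient in triplicate with equal, gel-checked amounts of the same plasmid from that donor, dam⁻ dcm⁻ E. coli and ordinary E. coli. Include a no-DNA control. Take the clear winner, or the easiest source if they tie. If all are poor, try a small plasmid with the same replicon and marker before building a matched donor. Success shows that the pulse, selection and replicon work, but failure does not exclude restriction.

Choose the plasmid source for your exact recipient, and use that strain's own restriction-deficient derivative whenever you have one.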